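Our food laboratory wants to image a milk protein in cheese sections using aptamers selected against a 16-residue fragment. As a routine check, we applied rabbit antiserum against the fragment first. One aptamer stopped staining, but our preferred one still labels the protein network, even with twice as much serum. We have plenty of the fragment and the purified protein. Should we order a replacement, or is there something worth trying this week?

Wait before replacing it. Your antibodies may miss part of the fragment, however much serum you add.

Immobilise them on protein A beads, load half with 3 µM fragment, and wash. Offer both halves 1 µM aptamer, wash, elute and run qPCR. Divide loaded-bead copies by unloaded-bead copies. Enrichment for your favourite, with the blocked aptamer near background, suggests a second epitope.

Then stain cheese with 250 nM aptamer premixed with 12.5 µM soluble target. Fading that spares an unrelated aptamer's signal supports specificity. Passing both checks favours keeping it, although neither excludes additional targets.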